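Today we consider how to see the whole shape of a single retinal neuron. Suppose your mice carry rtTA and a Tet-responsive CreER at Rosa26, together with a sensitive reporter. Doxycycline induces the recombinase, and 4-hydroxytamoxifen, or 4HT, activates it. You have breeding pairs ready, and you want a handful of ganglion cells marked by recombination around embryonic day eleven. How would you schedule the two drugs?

Most of you would give doxycycline a couple of days before the injection. That sounds sufficient for making a protein, but a Tet promoter left idle early in development can stop responding. Once that happens, there is little CreER for 4HT to activate, however much you inject.

So count from the plug, and start doxycycline between embryonic days two and four, before you can see a pregnancy. Why not start at conception? Because you then risk recombination without 4HT, which blurs your timing.

Try one milligram per milliliter of drinking water, continuing until the day after a single intraperitoneal 4HT injection between days ten and twelve. Hold that schedule steady and vary the 4HT. Include doxycycline-only litters for background, and litters given doxycycline from conception plus 4HT as positive controls. Pick the dose yielding the most traceable retinas, and expect perhaps a third to be blank anyway.

Epigenetic silencing is the likely explanation, but it is inferred, and the window is approximate. In another tissue or at another locus, compare early and late starts yourself.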